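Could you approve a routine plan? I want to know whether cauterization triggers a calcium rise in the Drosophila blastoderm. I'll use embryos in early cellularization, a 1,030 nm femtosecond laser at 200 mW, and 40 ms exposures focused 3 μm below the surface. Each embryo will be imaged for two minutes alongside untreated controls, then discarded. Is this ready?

Whenever one surface is tacked to another, I ask what might later separate them. Fresh coatings on filtration membranes, for instance, can float off in water, probably because their contact with the support is poor. Likewise, cauterizing 2–5 μm deep gives an anchor that lets go during mesoderm invagination, whereas one made at the interface with the vitelline membrane lasts.

That failure needs moving tissue to pull on the bond. Your embryos are in early cellularization, and each recording ends well before gastrulation begins. Your calcium measurement doesn't rely on restraining anything, either. Go ahead with the 3 μm focus and the exposures you've chosen, record for two minutes, and compare the signal with your controls.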